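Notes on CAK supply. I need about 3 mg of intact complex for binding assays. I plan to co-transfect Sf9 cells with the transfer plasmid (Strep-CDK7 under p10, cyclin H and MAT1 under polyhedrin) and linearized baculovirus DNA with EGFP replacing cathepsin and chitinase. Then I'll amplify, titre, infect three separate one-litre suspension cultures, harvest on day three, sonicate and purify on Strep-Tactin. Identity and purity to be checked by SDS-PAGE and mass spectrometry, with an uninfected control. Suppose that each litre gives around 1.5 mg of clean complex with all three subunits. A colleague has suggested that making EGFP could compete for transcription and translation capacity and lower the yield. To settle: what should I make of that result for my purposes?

The p10 and polyhedrin promoters fire very late in infection, when host protein synthesis is largely shut down and the cell is devoted to viral gene expression. One virus carries all three subunits, so infected cells make them together. Only CDK7 is tagged, which means that cyclin H and MAT1 are recovered on Strep-Tactin through their association with it. Clean material containing all three is therefore good evidence of assembled CAK.

EGFP does draw on the same machinery, and it may cost some yield. For that to matter, it would have to leave me short of protein, but the 1.5 mg per litre was obtained with EGFP already being made, so any cost is included. I cannot tell whether a reporter-free virus would give more, and I do not need to know.

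Three litres give about 4.5 mg, which is 1.5 mg above my requirement and allows me to lose a third during buffer exchange or concentration. I will keep this virus, pool the three preparations, freeze aliquots and proceed with the binding assays.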